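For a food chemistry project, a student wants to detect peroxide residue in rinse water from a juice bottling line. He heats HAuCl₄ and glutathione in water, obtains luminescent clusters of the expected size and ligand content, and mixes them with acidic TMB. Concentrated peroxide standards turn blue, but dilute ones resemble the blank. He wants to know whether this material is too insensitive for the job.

**1. What would be wrong with rejecting the material now?**

He would be judging it by a weak version. Without added base, the synthesis runs at about pH 2, which suits luminescence. Clusters grown at about pH 10 oxidize TMB approximately 30 times faster. The two products have much the same size and ligand content, so passing those checks says little about catalysis. The reason for the difference is unsettled, although gold oxidation state or ligand bonding may contribute.

**2. How should he make the next batch?**

He should stir 2.00 mL of fresh 20 mM HAuCl₄ into 14.72 mL water and promptly add 3.00 mL of 20 mM reduced glutathione. The decisive step comes before any heating, when he adds 280 µL of 1 M NaOH, measures the pH and corrects it to about 10. He then heats at 70 °C and 500 rpm for 24 hours, using no borohydride or ethanol. Cleanup takes three exchanges into phosphate-buffered saline in 10 kDa centrifugal filters, each at 5,000 × g for 15 minutes, and a pass through a 0.22 µm filter. A small batch with water in place of NaOH serves as his control.

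**3. How can he tell whether it will do the job?**

He first tests both batches at the same gold concentration in TMB with 1 M peroxide. This reaction belongs near pH 3 however the clusters were grown, because it slows at neutral pH. He takes the initial linear slope at 652 nm and subtracts that of a cluster-free blank, diluting the clusters if the trace curves early. Support for the recipe is still narrow and pH 10 is not a proven optimum, so a modest difference calls for rechecking the synthesis pH and trying other amounts of NaOH. Finally, he repeats his dilute standards in rinse water, where the improvement may be smaller, and determines the detection limit there.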